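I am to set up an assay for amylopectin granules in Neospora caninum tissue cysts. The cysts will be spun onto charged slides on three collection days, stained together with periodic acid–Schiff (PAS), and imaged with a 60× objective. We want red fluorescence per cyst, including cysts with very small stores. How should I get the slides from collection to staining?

The samples have to wait, and what I measure afterwards is brightness. Whatever preserves them therefore becomes part of the measurement. A treatment can keep a specimen looking intact yet change how strongly it stains, so a recipe that suits one substance needs checking before I use it on a relative.

My reflex would be alcohol, which stops glycogen from leaching. But amylopectin granules, like starch, don't dissolve in cold water, so that argument hardly applies. And Toxoplasma cysts fixed and stored in methanol at −20 °C give weaker PAS fluorescence than paraformaldehyde-fixed cysts kept in buffer, although relative trends survive. Nobody knows why. I can only suspect the same of Neospora, but if it holds, my faintest cysts could sink into background and be scored as empty.

I'll start with 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then keep the slides in PBS at 4 °C. Beforehand, I'll split a pilot preparation between this and cold methanol, stain the halves together and image at one exposure. Unless that favours methanol, all three collections get paraformaldehyde and refrigerated PBS.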